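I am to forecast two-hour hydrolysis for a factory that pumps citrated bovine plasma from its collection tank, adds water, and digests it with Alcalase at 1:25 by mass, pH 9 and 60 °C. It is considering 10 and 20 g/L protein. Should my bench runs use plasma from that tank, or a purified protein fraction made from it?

Tank plasma is a crude input, and the extras in crude inputs can restrain a reaction while their effect gets blamed on the main ingredient. Here small solutes lower measured hydrolysis by a third to a half, and dilution does not cure it. Anyone asking what the proteins themselves can reach needs to dialyse first.

But that becomes an error only if the solutes are missing from the case I want to describe. The factory adds nothing but water before digestion, so they will be in its reactor too. Purified protein would promise around 19% hydrolysis, which the factory would not get.

Untreated plasma is the right substrate. I will take it from the tank, measure protein, dilute to both loadings and report the results as they come.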